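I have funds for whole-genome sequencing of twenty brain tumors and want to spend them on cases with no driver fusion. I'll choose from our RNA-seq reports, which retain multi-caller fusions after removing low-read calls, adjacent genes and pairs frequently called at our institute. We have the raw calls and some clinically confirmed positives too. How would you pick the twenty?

First make sure the negatives are credible. Filtering on past frequency can remove a true fusion despite caller agreement. That's shown for one pair in a synthetic control, with the patient rate unknown.

Restore known pathogenic pairs backed by at least two callers, and confirm them independently. This won't recover unlisted drivers, so test your positives without filtering, with it, and with filtering plus that exemption. Check frequency, spacing and reads to learn what removed any that vanish. Then choose twenty from the tumors that remain negative.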